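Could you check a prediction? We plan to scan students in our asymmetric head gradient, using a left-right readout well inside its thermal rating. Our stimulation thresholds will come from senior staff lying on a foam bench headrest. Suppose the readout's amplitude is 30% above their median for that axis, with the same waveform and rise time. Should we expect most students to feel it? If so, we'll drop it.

Overheating isn't a concern, since you're inside the rating. What catches my eye is a threshold borrowed from another setup and another age group. That can mislead when sensitivity depends on placement and age, but it spoils a decision only if the error could carry you across the line.

In these coils, the face-stimulating left-right axis can have a much lower threshold in the scanner than on the bench. The probable reasons are that unimaged heads sit too far out, adding about 20 mT/m per centimeter in one coil, and that older people have higher thresholds.

Both would make your bench median too high, and your readout already exceeds it. Correcting it would only increase the share of students stimulated. So take the bench result at face value, expect most to feel the readout, and drop it without further measurements.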